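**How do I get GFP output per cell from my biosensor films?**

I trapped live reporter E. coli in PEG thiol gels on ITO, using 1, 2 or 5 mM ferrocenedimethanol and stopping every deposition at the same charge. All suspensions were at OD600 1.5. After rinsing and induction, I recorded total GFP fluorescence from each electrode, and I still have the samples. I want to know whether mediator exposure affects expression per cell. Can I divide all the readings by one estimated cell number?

You need a separate count for each film, or a shortage of cells will look like weak expression. Below about 2 mM mediator, charge can accumulate while hardly any gel forms, and 2 mM tends to trap far fewer cells than 5 mM at matched charge. A low OD does not protect you. The likely explanation, though it has not been measured directly, is that bacteria reduce the oxidized mediator before it can crosslink PEG.

Take confocal stacks using a cell stain independent of your reporter. Then calculate output per cell as background-corrected GFP divided by the number of cells in the same region. Treat nearly bare electrodes as failed depositions.

For a cleaner test, make all the films at 5 mM and +0.8 V, rinse them, and vary additional mediator exposure afterward. Hold the delay before deposition constant, because settling changes cell capture, and label about 0.1% of the PEG to see the gel itself. If you need lower deposition concentrations, first plot thickness and counts against charge for each, since your formulation's threshold may differ.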